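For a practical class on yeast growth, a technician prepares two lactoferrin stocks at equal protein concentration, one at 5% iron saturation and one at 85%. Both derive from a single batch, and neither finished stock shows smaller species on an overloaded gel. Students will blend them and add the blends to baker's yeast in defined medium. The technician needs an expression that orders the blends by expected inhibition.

Most people would begin by counting vacant iron sites, and here they would be right. That count becomes unreliable when preparations carry unequal amounts of antifungal fragments, but these stocks contain the same intact protein.

Each molecule binds two irons, so molar concentration C at fractional saturation s supplies 2C(1 − s) vacant sites. If x is the share of iron-rich stock, then s = 0.05 + 0.80x. Substitution gives a capacity of 2C(0.95 − 0.80x). Fewer vacancies leave more iron for the yeast, so inhibition should weaken as x rises.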